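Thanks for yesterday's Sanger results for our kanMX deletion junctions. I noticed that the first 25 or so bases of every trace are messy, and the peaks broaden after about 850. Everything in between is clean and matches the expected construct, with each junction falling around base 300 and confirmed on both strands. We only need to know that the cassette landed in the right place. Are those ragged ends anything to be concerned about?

No, those ragged ends are normal for Sanger sequencing and don't affect your result. With both junctions in clean sequence, confirmed on both strands and matching the construct, there is no need to resequence.

- The first 20 to 40 bases are nearly always messy because the shortest fragments separate poorly in the capillary and are unevenly recovered during cleanup.
- Peaks broaden beyond about 800 to 900 bases because long fragments differing by a single base become hard to resolve. Clean sequence out to 850 is a good read.

For your records, trim each trace to roughly bases 30 to 850, or use your software's quality trimming at Q20, and ignore any apparent mismatches outside that window. Keep the original trace files with the strain entry.

What establishes the location is sequence running from the cassette, through the homology arm and into genomic DNA beyond the targeting fragment. If your junction PCRs each used one primer outside the arms, as is usual, you have already shown that the cassette is in the right place. You can go ahead and freeze the strain in glycerol and start using it.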